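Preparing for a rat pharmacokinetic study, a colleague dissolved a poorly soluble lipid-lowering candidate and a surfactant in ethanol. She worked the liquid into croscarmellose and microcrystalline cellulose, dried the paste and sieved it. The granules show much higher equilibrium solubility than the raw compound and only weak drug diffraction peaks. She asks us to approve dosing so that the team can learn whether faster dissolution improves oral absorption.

Dosing this batch now could produce the false conclusion that faster dissolution does not improve absorption, when the granules may never have dissolved quickly. Their solubility and weak peaks do not establish speed. A drug dried from solution alongside microcrystalline cellulose can lag behind even a plain dry blend.

Before using animals, she should remake the same formula in a different order. She should work the solution into about 2.5 parts croscarmellose per part of drug, dry it at 40 °C for a day, sieve it, and add the dry cellulose last. She should then measure early release from the new batch, the existing batch and a dry blend, taking both sets of granules from the 0.3–0.85 mm fraction.

That check matters because the effect varies between laboratories, and some formulations benefit from drying with cellulose. The rats should receive a demonstrably fast preparation or a slower reference.

She should also analyze peak concentration and total exposure separately. A large dissolution advantage may lift the peak noticeably while adding little to total exposure.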